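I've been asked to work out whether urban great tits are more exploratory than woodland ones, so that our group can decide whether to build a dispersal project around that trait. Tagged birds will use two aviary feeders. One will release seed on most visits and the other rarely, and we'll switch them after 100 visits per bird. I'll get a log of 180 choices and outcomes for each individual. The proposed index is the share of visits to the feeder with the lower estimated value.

With only two feeders, the formerly good one becomes the lower-valued one as soon as a bird's estimates cross. From then on, the index counts every visit there, whether the bird is sampling or following routine. We could end up founding a dispersal project on a difference in persistence. Keeping only late visits wouldn't protect me, since a slow habit can outlast the crossing by dozens of choices. Nor would separate learning rates for good and bad surprises.

I'll start by calculating the urban-minus-woodland difference on the plateau before the switch, where routine and value point the same way, and again near the end. Similar differences would favour general randomness. A difference only afterwards, made of repeated trips to the former feeder, would leave habit and slow relearning to be fitted. If the pattern is murky or visits are too few, I'll give both habit and exploration readings.

My first modelling attempt will add a choice trace. I have no validation for it or for the before-and-after contrast.

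1. I'll update the visited feeder's value with Q ← Q + α(r − Q), where r records seed delivery, allowing different α for positive and negative errors.
2. I'll start both traces at zero and apply H ← H + η(c − H) after every visit, with c = 1 for the visited feeder and 0 for the other. I'll estimate η so that the trace can be slow.
3. I'll fit P(old) = logistic(βΔQ + κΔH), with each difference being old feeder minus new.
4. I'll compare versions in which the populations differ in κ, β or α.

Then I'll generate flocks on our schedule that differ only in habit, only in randomness or only in learning rate, and process them exactly like real logs. Unless the analysis sorts them correctly, I'll give the group a "lower-value choice rate" with its possible explanations, and advise measuring exploration separately before committing to the project.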